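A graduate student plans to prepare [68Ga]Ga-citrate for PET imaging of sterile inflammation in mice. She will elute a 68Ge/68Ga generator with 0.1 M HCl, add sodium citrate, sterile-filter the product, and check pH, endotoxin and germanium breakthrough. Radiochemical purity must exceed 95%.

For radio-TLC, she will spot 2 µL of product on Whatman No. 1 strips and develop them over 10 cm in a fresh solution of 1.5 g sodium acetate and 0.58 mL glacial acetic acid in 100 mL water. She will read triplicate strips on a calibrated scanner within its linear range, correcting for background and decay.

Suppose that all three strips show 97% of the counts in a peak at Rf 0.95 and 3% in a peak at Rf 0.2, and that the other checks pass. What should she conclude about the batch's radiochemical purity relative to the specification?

A peak containing 97% of the counts establishes 97% purity only if the impurities run somewhere else. The calibrated scanner, corrections and agreeing triplicates make a counting error unlikely, but three strips would reproduce a failure of separation just as faithfully.

Two impurities matter here. One is hydrolysed, colloidal gallium, which should remain at or near the origin. The other is soluble gallium that has not bound citrate. It is tempting to assign this to the peak at Rf 0.2, but consider what it meets on the paper.

The developing solution contains about 0.1 M acetic acid and 0.1 to 0.2 M sodium acetate, depending on the hydrate, giving a pH near 5. Acetate is a ligand for gallium, and it is present in enormous excess over the tracer. Uncomplexed gallium could therefore form soluble acetate complexes as the solvent crosses the spot. Plain cellulose holds such species weakly in water, so they may travel near the front, just where gallium citrate is expected, although laboratories' results differ on whether free gallium does this on paper. A well labelled batch and a poorly labelled one could then look alike.

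This is a risk rather than a certainty. Acetate binds weakly, and gallium might instead hydrolyse and lag behind, in which case the method could work. Citrate also binds gallium strongly, so with enough citrate at a suitable pH, the batch may well be good. However, an expectation about the synthesis cannot serve as the measurement that tests it. The other checks do not help, since pH, endotoxin and germanium breakthrough do not identify the gallium's ligand. Even the small peak shows only that some species is retained.

The deciding comparison is generator eluate without citrate, run beside the product under the same conditions. If its activity stays well behind, her assignment is supported and 97% passes. If it travels near the front, she needs another chromatographic system that demonstrably separates the two.

For now, she can be confident that 97% of the activity is mobile in this solvent, but she has not shown that radiochemical purity exceeds 95%. She should withhold the pass until she has run that citrate-free control.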